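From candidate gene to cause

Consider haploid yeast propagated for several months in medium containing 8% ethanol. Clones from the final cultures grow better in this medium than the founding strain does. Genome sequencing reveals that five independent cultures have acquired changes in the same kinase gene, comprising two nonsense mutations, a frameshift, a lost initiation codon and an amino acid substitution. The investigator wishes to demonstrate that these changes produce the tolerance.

The proper test is to recreate the substitution and at least one apparently inactivating mutation, base for base, at the founder's own locus. Compare these strains with the founder and evolved clones, with and without 8% ethanol. Matching the evolved clone establishes sufficiency.

A deletion serves only as a comparator. Although deletions often mimic disruptive alleles, a damaged gene may retain activity that an absent gene lacks. The deletion can thus be ethanol sensitive while resembling the tolerant mutants in reporter assays and under related stresses. Tested alone, it could discredit the correct gene.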